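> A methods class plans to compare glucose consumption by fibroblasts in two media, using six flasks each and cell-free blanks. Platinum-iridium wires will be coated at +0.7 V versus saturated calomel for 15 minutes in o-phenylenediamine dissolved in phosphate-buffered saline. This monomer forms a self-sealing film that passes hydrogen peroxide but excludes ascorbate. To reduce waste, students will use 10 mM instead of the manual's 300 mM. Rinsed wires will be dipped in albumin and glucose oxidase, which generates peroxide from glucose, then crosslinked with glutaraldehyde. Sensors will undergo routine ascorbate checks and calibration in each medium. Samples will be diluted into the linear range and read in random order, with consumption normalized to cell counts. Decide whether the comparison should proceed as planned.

The only departure from the manual is a thirtyfold reduction in monomer, so the plan depends on 10 mM still producing a continuous film. If it did not, the likely mechanism would be slow growth leaving pinholes after 15 minutes. Ascorbate would then reach the metal and add current, making glucose appear higher, perhaps unequally in the two media.

That account fits poorly with how the coating forms. The polymer insulates the electrode and stops its own growth, while any bare patch continues to oxidize monomer until covered. Final thickness is therefore set mainly by sealing, and it need not scale with concentration. Supply is also ample, because a film tens of nanometres thick on a wire consumes a tiny fraction of the monomer in even a millilitre. As a matter of general electrochemical knowledge, concentrations of a few millimolar are commonly sufficient for selective films of this polymer. The routine ascorbate check would in any case expose a leaky sensor before it was used.

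A subtler possibility is that the film passes peroxide at a somewhat different rate, or that enzyme dipping and crosslinking vary between wires. Those effects change sensitivity, which calibration absorbs. Calibrating in each medium also addresses differences in background current and matrix response. Enzyme saturation and oxygen limitation matter chiefly at high glucose, and dilution into the linear range deals with them.

Fouling could cause drift, but random reading order prevents it from systematically favouring one medium. Cell-free blanks account for evaporation and glucose changes unrelated to the cells, and normalization to cell counts addresses unequal cell numbers. Six flasks per medium provide reasonable replication for a class comparison.

None of these objections leaves a credible route to a false difference that the design does not already cover. The lower concentration is very likely to give adequate sensors, and the comparison should proceed as planned with 10 mM monomer.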